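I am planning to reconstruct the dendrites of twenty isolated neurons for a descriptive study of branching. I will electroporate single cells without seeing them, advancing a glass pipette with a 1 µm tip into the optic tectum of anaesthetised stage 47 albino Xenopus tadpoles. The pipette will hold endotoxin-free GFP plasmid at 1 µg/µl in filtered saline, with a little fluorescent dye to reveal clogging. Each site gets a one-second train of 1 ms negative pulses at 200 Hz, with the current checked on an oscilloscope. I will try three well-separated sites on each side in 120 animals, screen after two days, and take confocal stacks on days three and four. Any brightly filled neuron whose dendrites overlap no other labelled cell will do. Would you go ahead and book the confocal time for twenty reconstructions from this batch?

You have 720 attempts from which to get twenty neurons, so you need a usable cell at about one site in 36, or just under 3%. Most attempts can fail without hurting you, and the question is whether anything would push the yield below that.

Working without seeing the cells would be a serious handicap in sparse tissue, or if you needed a particular cell type. The tadpole tectum has tightly packed cell bodies, however, so a tip in that layer will usually lie against one, and you will accept any well-filled neuron. A 1 µm tip, that plasmid concentration and a short train of negative pulses are all appropriate for driving DNA into a cell there. A blocked pipette or broken circuit could silently waste a whole session, but the dye and oscilloscope will show you those faults as they happen.

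Some successful sites will label a clump of cells or a radial glial cell, and some animals will die. The fine tip keeps delivery local, and spacing the sites makes overlap between them uncommon. Suppose, for a cautious calculation, that only one site in ten gives expression and you then lose half of those to all causes. You would still have 36 neurons. Those rates are assumptions, and your own handling is the main uncertainty, but they leave a useful margin.

The imaging conditions are favourable too. Albino animals have little pigment to obscure the tectum, and three to four days is normally ample for GFP to fill these small arbors. The dendrites may still be growing, so your description will apply to that age, and it may favour cells that electroporate readily. Neither limitation defeats a descriptive study of branching. Your screen on day two will also tell you which animals to bring, so you won't spend confocal hours searching.

I think you are likely to get your twenty, probably with some to spare. I would book the time and run the batch as you have planned it.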